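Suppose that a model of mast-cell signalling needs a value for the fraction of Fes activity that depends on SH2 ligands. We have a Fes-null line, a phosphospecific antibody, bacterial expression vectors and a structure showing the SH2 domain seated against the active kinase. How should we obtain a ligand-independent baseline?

Any baseline made by mutation means altering a component that does two things. Where functions rely on common parts, the measured drop can combine two defects. Shortening a protein tail that binds 14-3-3, for example, both weakens its grip and reduces the phosphorylation needed for binding, so cells exaggerate the affinity loss.

Here the two functions are holding ligand and supporting the kinase. Harming both would set the baseline too low and make the model too dependent on ligand.

The obvious candidate, changing the pocket arginine to methionine, leaves the Fes SH2 domain folded yet perturbs its activating surface without ligand, although the cost in activity is unresolved. Make several pocket substitutions, therefore, and keep those that fold but do not bind. Compare each with wild type by ligand-free ¹H-¹⁵N HSQC under identical conditions, and map the changes onto the interface. Take the baseline from a mutant whose changes are confined to the pocket. If none qualifies, measure purified wild-type enzyme with and without ligand.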